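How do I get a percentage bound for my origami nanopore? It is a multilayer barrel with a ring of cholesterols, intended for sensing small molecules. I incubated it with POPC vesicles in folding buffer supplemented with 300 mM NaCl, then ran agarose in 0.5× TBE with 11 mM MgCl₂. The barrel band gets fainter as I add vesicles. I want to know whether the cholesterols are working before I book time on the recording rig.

Your NaCl is only in the tube, while magnesium fills the gel and tank. Once you load, sodium spreads out and magnesium can bridge the barrel to POPC, with or without cholesterol.

Repeat the experiment with no magnesium at any stage. Give the barrels five washes on a 100 kDa spin filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, and hydrate your lipid in that too. Titrate up to 500 µM lipid, then use ice-cooled 1.5% agarose, cast and run in plain 0.5× TAE (65 V, 90 minutes). Percentage bound is 100 × (1 − I/I₀), comparing each free band, I, with the lipid-free one, I₀.

Reports are mixed, and the support comes mainly from single-layer origami on DOPC/DOPE. Check your denser barrel by electron microscopy, and confirm that a cholesterol-free version does not shift at 500 µM. If it unravels, raise the NaCl first, then restore the minimum magnesium needed, repeating that control each time.

Even a clean shift shows only association, so you will still need the recordings to establish insertion.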